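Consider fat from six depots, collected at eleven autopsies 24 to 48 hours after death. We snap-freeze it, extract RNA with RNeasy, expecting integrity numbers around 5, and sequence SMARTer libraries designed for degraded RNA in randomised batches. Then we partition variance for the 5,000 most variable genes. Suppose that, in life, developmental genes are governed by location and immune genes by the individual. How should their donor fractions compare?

We should find a higher donor fraction for immune genes than for developmental genes, whose variance should fall mainly to depot. Immune expression shifts together across one person's samples, whereas positional programmes, such as HOX expression, repeat from person to person. We might worry that the delay before autopsy, shared by all six samples, will be counted as a donor effect. Some of it will, but to erase the contrast it would have to swamp the depot differences in developmental genes. With delays confined to 24–48 hours and libraries suited to fragmented RNA, that is unlikely. We may somewhat overestimate the donor fractions, but their order should hold.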